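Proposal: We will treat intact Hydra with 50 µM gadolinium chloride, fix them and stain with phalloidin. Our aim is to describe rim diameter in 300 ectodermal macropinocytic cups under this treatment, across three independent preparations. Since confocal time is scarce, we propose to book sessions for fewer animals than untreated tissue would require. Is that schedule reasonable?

Review: The saving rests on an abundance of structures caught partway through a process. Such counts flatter a yield whenever the desired product requires further steps that can fail. Indeed, this dose multiplies cups in intact Hydra without detectably increasing filled macropinosomes after a 20-minute dextran pulse, so a project collecting vesicles would have to budget on the control yield.

Here, however, the objects to be measured are the cups themselves. A rim can be measured whether or not it would later have closed, and gadolinium does enrich cups in intact animals. I support the shorter schedule. Divide 300 by the measurable cups per treated animal, and spread those animals across the three preparations.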